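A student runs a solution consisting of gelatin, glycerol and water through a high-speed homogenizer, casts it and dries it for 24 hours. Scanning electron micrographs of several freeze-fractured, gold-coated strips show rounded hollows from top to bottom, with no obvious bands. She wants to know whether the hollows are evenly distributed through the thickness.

Start with how the picture forms. A crack exposes a surface, metal covers it, and its slopes and edges govern much of the detected signal. The image is thus mainly a map of relief.

It follows that zones differing in composition can look continuous if they break alike. This matters in slowly dried wax emulsions, where wax may gather unseen at both faces while globules remain inside. Such films need lipid-stained sections and inspection of both surfaces.

This mixture, however, contains no lipid to segregate. Its hollows are bubbles, and an opened bubble is itself relief. The micrographs record the very feature she wants to measure, so ordinary image analysis applies.

A representative plane intersects voids roughly in proportion to their volume. She should therefore divide each cross-section into upper, middle and lower thirds and calculate, for each, void fraction ≈ hollow area ÷ total area. Cracks favor voids, so the values are best used comparatively. If the thirds agree within the variation among strips, she can report an even distribution.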